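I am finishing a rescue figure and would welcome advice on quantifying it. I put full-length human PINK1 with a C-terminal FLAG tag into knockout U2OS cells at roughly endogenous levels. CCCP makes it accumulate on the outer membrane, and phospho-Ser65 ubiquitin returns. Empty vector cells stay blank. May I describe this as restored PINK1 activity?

Yes. Outer membrane accumulation can mislead when an added anchor bypasses the TOM complex, and activation also suffers if the helix beginning at Ile111 cannot pack against the C-terminal extension. Your protein is full length and uses its native targeting route, so neither concern applies.

Quantify as usual. Divide phospho-ubiquitin by a mitochondrial loading control, express it relative to CCCP-treated parental cells, and show independent repeats. Reports on engineered PINK1 are not uniform across labs, so use that parental comparison to check how complete your rescue is.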